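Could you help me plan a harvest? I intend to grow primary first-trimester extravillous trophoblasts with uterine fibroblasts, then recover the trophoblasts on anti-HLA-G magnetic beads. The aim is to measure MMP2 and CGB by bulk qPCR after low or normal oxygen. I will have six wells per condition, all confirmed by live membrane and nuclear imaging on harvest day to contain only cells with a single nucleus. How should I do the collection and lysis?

Bulk qPCR measures everything that a selection retains, whichever marker the beads target. That causes trouble with fresh first-trimester villous digests, where CGB-rich syncytial fragments can accompany the extravillous trophoblasts and the eluate needs inspecting before lysis. Your harvest-day imaging establishes that these wells have no syncytia to shed such fragments, so I would use an ordinary harvest.

1. Detach the cells gently, stop the enzyme and resuspend them in cold selection buffer, keeping each well separate.
2. Remove clumps with your usual strainer, then label with antibody and beads at the supplier's recommended amounts.
3. Wash on the magnet and elute. Process both oxygen conditions quickly and with matched timing, because expression can shift in room air.
4. Save a little eluate for your normal check of fibroblast carryover.
5. Pellet the remainder, add RNA lysis buffer and extract with a DNase step.

You need no hand-picking or finer mesh. Run MMP2 and CGB on the whole-eluate RNA, normalizing to reference genes that are stable across your oxygen conditions.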